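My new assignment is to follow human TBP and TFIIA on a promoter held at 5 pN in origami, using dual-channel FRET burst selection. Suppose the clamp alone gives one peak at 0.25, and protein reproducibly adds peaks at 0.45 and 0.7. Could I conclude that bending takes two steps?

That inference rests on leaving out one part of a mixture. But an omission abolishes everything involving that part, including effects it has only in company with the apparatus.

My apparatus is origami, which together with these proteins can give density right around 0.45, even after burst selection. The cause isn't known. I could be adding a step to the pathway that belongs to the mounting.

I can't interpret that peak until I've measured the same labelled DNA with protein and no origami, under matched conditions. I'll also compare other forces, a cut-spring clamp, a second promoter and TBP alone. If it is missing from the duplex yet constant across those, I'll model it as fixed-area background and keep it out of the bent fraction. If it survives on duplex or responds systematically, its area stays free, and an intermediate becomes one candidate alongside dye effects and fast exchange.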